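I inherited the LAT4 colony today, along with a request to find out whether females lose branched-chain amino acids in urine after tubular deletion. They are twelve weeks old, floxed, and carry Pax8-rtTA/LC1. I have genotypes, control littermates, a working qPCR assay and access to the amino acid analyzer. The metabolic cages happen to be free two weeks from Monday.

That opening is tempting, but what would I be measuring? The mRNA would be mostly gone while the long-lived cortical cells still held around two thirds of their LAT4. I could mistake partial depletion for a minor role.

I'll collect on days 35–36 instead. Every mouse gets 2 mg/mL doxycycline in 2% sucrose on days 0–10 and 28–30, with cage habituation on days 32–34.

I also need to strain reabsorption, because spare capacity may cover most of the deficit on regular food. From day 28, I'll run isocaloric 18% and 40% casein groups, induced at the same age, and measure all urinary amino acids.

My proof of depletion has to be protein. I'll blot cortical and medullary membranes separately, since medulla clears earlier and would flatter a pooled sample. One minus the normalized knockout-to-control ratio should reach about 0.9 in cortex.

The shortest adequate wait isn't established, so I'll check pilot females at weeks two, four and five, then blot the study kidneys too.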